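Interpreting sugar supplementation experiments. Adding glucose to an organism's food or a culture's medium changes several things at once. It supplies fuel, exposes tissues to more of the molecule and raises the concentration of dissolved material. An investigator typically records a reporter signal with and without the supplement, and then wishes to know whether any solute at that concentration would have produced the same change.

Include equimolar sorbitol from the outset, alongside untreated, D-glucose and L-glucose groups. L-glucose reveals whether metabolism is needed, but it cannot be the sole osmotic control, because it shares glucose's reactivity and sometimes reproduces its effects. Subtracting it can erase a real response. Instead, compare each glucose directly with sorbitol, reporting confidence intervals. Similar responses to all three solutes suggest osmolarity. A response to both glucoses but not sorbitol favors an action of glucose independent of metabolism. Without sorbitol, agreement between the two forms cannot distinguish these explanations.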